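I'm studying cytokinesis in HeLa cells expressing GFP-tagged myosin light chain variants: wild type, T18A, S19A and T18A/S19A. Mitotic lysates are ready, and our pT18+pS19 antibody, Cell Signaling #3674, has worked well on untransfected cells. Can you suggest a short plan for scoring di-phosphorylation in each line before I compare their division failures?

Normally you would score each #3674 band as di-phosphorylation, but this antibody also blots S19A bearing only pT18, which validation in untransfected cells can miss. Anticipate bands from wild type and S19A only.

Separate your lysates on Phos-tag gels and probe parallel blots with #3674 and total-MLC antibodies. Confirm that GFP-tagged wild type resolves into three forms and that the S19A signal matches the middle, singly phosphorylated one. Score the top band's share of total tagged MLC. The evidence comes from endothelial cells, so your mitotic S19A band could be weak or absent.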